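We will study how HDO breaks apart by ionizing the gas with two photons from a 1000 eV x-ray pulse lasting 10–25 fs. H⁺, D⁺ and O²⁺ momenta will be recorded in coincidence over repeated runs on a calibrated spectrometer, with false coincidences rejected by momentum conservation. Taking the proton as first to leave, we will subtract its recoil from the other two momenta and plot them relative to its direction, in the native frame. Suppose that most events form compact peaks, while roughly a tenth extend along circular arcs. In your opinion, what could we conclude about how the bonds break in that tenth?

Arcs in a native-frame plot are usually read as sequential breakup: the proton leaves, a bound OD fragment rotates, and it later splits with an energy independent of its orientation. That reading needs the intermediate to survive long enough to turn, and to be clear of the proton when it breaks, so it is worth checking both against your timing.

Your fragments carry four charges, produced by two core ionizations, each followed by Auger decay within a few femtoseconds. After the second, OD would be triply charged and would explode promptly. Any bound OD⁺ can therefore last only about as long as the gap between photons, typically around ten femtoseconds or less and limited by your pulse. Even with a strong kick of 10–30 units of angular momentum, its rotational period would be roughly 60–200 fs. That allows some tens of degrees of turning, but hardly a broad sweep, and at short delays the proton is still close enough to push on both partners.

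Arcs can also arise without any bound intermediate. The water dication can unbend while both bonds stretch unequally, which HDO favours because H moves faster than D. If the second ionization catches the proton far out and the deuteron still near the oxygen, O–D repulsion largely sets their relative momentum, giving a radius, while the spread of bending motion and delays spreads its direction. Subtracting the proton's recoil then displays an arc, although both bonds were breaking all along. These are true coincidences, so momentum conservation will not remove them.

I would conclude that this tenth probably reflects strongly asymmetric breakup within the pulse, with both bonds breaking on overlapping timescales. The arcs do not establish a bound, rotating OD intermediate or a 10% sequential branch. To distinguish the mechanisms, plot O–D relative energy against native-frame angle and compare it with simulated two-ionization trajectories passed through the same analysis, checking whether those that form arcs ever contain bound OD.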